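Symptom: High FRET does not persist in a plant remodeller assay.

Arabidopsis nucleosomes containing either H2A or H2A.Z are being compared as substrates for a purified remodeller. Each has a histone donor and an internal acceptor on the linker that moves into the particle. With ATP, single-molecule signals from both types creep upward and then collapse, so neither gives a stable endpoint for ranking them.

Most people first add more enzyme or fresh ATP. Neither reveals whether the acceptor is hindering entry into the core and making the DNA slip back.

Check the substrate on a native sliding gel. For each variant, compare the imaging construct with unlabelled and exit-labelled versions, using the same linkers and conditions. Note product positions and divide product intensity by total nucleosome intensity.

Then image with no enzyme, enzyme only, enzyme plus non-hydrolysable analogue, and enzyme plus ATP. Binding can supply around half the climb and just as many collapses, so count only the excess as hydrolysis-driven. Use one octamer labelling class and exclude blinks and bleaching.

If the entry label slows sliding, treat sudden returns to baseline as possible failed attempts. Rank the variants using an exit-side dye and a long entry linker. If sliding is normal and collapses require ATP, consider real reversal or passage beyond the donor.

Obstruction is supported for only one enzyme and label position, and experience elsewhere varies, so confirm it before changing your assay.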